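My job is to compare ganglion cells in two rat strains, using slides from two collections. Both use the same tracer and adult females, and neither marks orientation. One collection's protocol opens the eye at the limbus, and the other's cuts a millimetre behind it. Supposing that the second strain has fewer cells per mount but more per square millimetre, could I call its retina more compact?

The protocols keep different parts of the original. If a collection method misses a distinctive fraction, totals fall and the average drifts toward what was caught. Filtering seawater does this: the tiniest microbes pass through, so the community on the filter is both depleted and skewed toward large cells.

The deeper cut is my filter, and what it can leave behind is thinly populated peripheral retina. That alone would give fewer cells at higher density. I could be describing a dissection habit as a strain trait, though a smaller eye is also possible, so I'll examine the margins.

With peripheral loss inflating density and cutting totals, I can't compare these slides by their own outlines. Lacking orientation marks, I'll centre each on the optic disc and find the largest radius that survives in both collections, on every slide. I'll calculate one density per rat inside it, omitting relief cuts, and confine any strain claim to that circle.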